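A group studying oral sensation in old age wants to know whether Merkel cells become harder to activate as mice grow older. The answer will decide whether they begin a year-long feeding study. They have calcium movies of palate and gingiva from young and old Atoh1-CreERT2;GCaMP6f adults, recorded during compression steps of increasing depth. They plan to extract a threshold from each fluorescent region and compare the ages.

A fluorescent region reports every labeled cell within it, and Merkel cells are not the only oral epithelial cells that respond to compression. After background subtraction, its fractional response is

R = wM + (1 − w)N,

where M and N are the fractional responses of Merkel and other cells, and w is the Merkel share of baseline fluorescence.

R reliably represents M only when w approaches one. With Atoh1-CreERT2, Merkel cells may account for only about a tenth of the labeled area, and N can exceed M. An apparent age effect could therefore belong entirely to other cells. Motion correction cannot remove N, because it is real calcium activity. The procedure must bring w close to one.

1. Prefer VGLUT3-Cre with GCaMP6f, remembering that it also labels some sensory neurons.
2. Stain each tissue at each age for GFP and keratin 8 (K8). Divide double-positive cells by GFP-positive cells, or use areas where outlines merge. This specificity must be high. Evidence against the Atoh1 driver is sparse, so keep it if it passes.
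3. Mount dispase-peeled epithelium basal side down under 1.5–2% low-melting agarose of consistent thickness, and image from below. Compress for one second every 45–90 seconds, stepping deeper.
4. Register frames, drop defocused ones, and subtract background. Outline single cell bodies 9–12 µm wide, taking only clustered cells in gingiva. Reject irregular patches and cells that never recover.
5. Compute (F − F0)/F0 against baseline F0. Take each threshold as the smallest displacement giving a response clearly above noise.
6. Confirm viability with 75 mM KCl, since most living Merkel cells may stay silent under compression.
7. Summarize thresholds and responding fractions by mouse, then compare ages.

The existing movies support a decision about Merkel cells only where individual responders are confirmed as K8-positive.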